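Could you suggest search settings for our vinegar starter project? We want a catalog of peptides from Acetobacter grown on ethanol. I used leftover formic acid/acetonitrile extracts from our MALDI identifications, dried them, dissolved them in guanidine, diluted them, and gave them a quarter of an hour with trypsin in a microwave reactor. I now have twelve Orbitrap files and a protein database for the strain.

Most people would load the standard tryptic preset, which permits two missed cleavages. With your preparation, that could forfeit more than half the identifiable peptides. Trypsin has probably left many long products with several internal sites, and the preset would omit them while returning a perfectly normal-looking report.

1. Export all precursors selected for MS/MS, matched or otherwise, and plot their neutral masses, M = z × (m/z − 1.0073). In a thorough digest, the great majority fall below 3,000 Da.
2. Make five missed cleavages your starting value. Admit peptides up to about 6,000 Da, and widen the length and charge limits accordingly.
3. Search a few typical files at two, three, four and five, keeping everything else fixed, including a 1% false discovery rate. Continue upward if needed, and apply the lowest value near the plateau to all twelve.
4. Confirm that the new matches contain the extra uncut sites and score well clear of decoys.

A two- to threefold gain is plausible, but that estimate comes from few species, so let step 3 decide for Acetobacter.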